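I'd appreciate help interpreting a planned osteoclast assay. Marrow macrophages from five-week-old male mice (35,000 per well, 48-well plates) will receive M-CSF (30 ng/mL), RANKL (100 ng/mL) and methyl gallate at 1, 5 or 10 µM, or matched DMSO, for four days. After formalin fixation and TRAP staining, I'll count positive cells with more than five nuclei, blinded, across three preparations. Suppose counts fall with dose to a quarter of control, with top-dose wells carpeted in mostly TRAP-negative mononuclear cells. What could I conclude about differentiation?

A fall in multinucleated TRAP-positive cells could reflect loss of precursors, failure to differentiate, or failure of differentiated cells to fuse. The appearance of the top-dose wells helps separate these possibilities.

Toxicity deserves consideration because osteoclast formation depends on cell density, and a phenolic compound can generate peroxide in culture medium. To explain a 75% fall, however, killing would have to thin the precursors enough to limit their contact and fusion. That would leave sparse wells, whereas these are carpeted with adherent cells after four days of treatment and the washes involved in staining. Modest death or slower proliferation is not excluded, but neither is likely to account for the result. Survivors that were merely too few to fuse should also still become TRAP-positive under RANKL, and most of these cells have not.

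The threshold of more than five nuclei could exaggerate a fusion defect, since slightly smaller osteoclasts would drop out of the count. A pure fusion defect would nevertheless leave many TRAP-positive mononuclear or small multinucleated cells. Mostly negative mononuclear cells point to an earlier step. Direct interference with the stain is also unlikely, because the compound is washed away beforehand and inhibiting the stain would leave unstained giant cells.

The reasonable conclusion is that methyl gallate inhibits RANKL-induced osteoclast differentiation dose-dependently in these cultures, reducing the formation of large osteoclasts by about 75% at 10 µM. The cells appear to be held at or before the acquisition of TRAP, and gross cytotoxicity is an unlikely explanation. A parallel viability measurement with M-CSF alone would quantify any minor toxicity, but the reading does not depend on it. The assay does not identify the molecular target or establish an effect on resorption by mature osteoclasts.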